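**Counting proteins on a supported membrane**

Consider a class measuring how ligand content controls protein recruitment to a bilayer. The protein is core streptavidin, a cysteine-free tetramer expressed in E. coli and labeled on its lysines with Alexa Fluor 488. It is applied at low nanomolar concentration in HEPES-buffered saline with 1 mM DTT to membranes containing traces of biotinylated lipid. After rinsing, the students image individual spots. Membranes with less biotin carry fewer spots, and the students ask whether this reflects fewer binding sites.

The straightforward interpretation is appropriate. Count spots in several fields, divide by the imaged area and subtract the density on a biotin-free bilayer. Plot the result against biotinylated lipid content, keeping protein concentration, incubation time and rinsing constant. Compare spot brightness with that of isolated labeled tetramers to check for overlap or aggregation.

Buffer composition deserves more suspicion when membrane attachment involves cysteines. With nanomolar mouse gasdermin D, which can emerge from E. coli already S-acylated, 1 mM DTT can markedly reduce the number of bound spots. It may remove a lipid anchor or disturb thiol interactions needed for assembly. Findings differ among laboratories, so anyone studying that protein should check densities with and without reductant before interpreting oligomer sizes.

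Core streptavidin, however, has no cysteine. It can carry neither a cysteine-linked acyl chain nor a disulfide, and it attaches by binding biotin noncovalently. Neither proposed mechanism can operate here. The class can keep its buffer and read the lower counts as fewer available sites.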